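## One allylic acetate gives two thioethers

Dimethyl disulfide (DMDS) and iodine turn isolated double bonds into bis(methylthio) adducts. At least some trans monounsaturated fatty chains with an allylic acetate behave differently. At room temperature they barely react in one day. After four days, two isomeric allylic mono(methylthio) thioethers make up about 60% of the mixture and tris(methylthio) products about a quarter, with no detectable bis adduct.

DMDS products are usually read as marking the original double bond. Here, that could misplace the bond or count one compound as two. These products locate only the three-carbon allylic unit.

## Free alcohols and acid hydrolysis

At least one free allylic alcohol gives mainly the normal bis adduct after one day, though about a quarter of the mixture is already thioethers. Acetonitrile/HCl hydrolysis destroys that adduct and leaves mostly thioethers, whereas adducts of isolated double bonds survive.

Thioethers also dominate after DMDS treatment and hydrolysis of some cerebrosides containing mixed allylic acetates and alcohols. For cis or polyunsaturated chains, or other conditions, allow for thioethers without assuming these proportions.

## Locating the allylic unit and its oxygen

This recipe is workable, though not known to be better than alternatives.

1. Split the sample. In the DMDS portion (1.4 mg), acetylate and convert hydroperoxides to enones overnight with 0.2 mL each of acetic anhydride and pyridine. Dry, then reduce enones for 5 minutes with 5 mg NaBH4 and 18.6 mg CeCl3·7H2O in 0.125 mL methanol plus two drops of chloroform. Quench with aqueous ammonium chloride, dry and extract with chloroform.
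2. Treat the dried extract with 0.1 mL DMDS and 0.025 mL iodine in ether (60 mg/mL) for four days at room temperature. Quench with 5% sodium thiosulfate and extract with hexane.
3. Hydrogenate the other portion (3.0 mg) over Adams' catalyst in ethanol for 10 hours at room temperature.
4. Hydrolyse each in acetonitrile/HCl. For the hydrogenated portion, use 0.45 mL acetonitrile and 0.05 mL 5 N HCl for 4 hours at 75 °C. Acetylate, methylate and run GC-MS.

The hydrogenated portion yields keto and acetoxy chains, which both place the oxygen, plus deoxygenated chains. The thioether isomers separate only partly, and minor isomers can remain unassigned.

## Deciding how to read your spectra

By default, use both portions. To check your conditions, treat a known allylic acetate, such as methyl 8-acetoxy elaidate, for four days and run GC-MS without hydrolysis. If the bis adduct (mass 448) dominates, read the double bond directly, and test the adduct's stability before hydrolysing. If thioethers (342) or tris products (436) dominate, assign only the three-carbon unit, then deduce the double bond from the oxygen position.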